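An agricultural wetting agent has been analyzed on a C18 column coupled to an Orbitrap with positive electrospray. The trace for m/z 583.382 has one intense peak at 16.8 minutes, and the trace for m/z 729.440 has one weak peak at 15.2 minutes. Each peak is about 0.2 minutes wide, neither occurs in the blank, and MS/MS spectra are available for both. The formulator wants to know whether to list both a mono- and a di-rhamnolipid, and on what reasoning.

Merging these ions just because they differ by one sugar would remove a real ingredient. The ordinary reading, two compounds, is correct, as the path from column to detector shows.

1. Begin with the masses. The difference, 729.440 − 583.382 = 146.058, matches one rhamnosyl residue. The ions fit sodium adducts of a mono- and a di-rhamnolipid whose saturated chains total 24 carbons. This gives their compositions without revealing where they formed.

2. Consider what ionization can change. A di-rhamnolipid can lose rhamnose in the source. A mono-rhamnolipid can apparently gain one, although the evidence is narrow and the mechanism unproven. A weak heavier ion is therefore suspect when it rises and falls exactly with a strong mono-rhamnolipid, and it cannot then be assumed to be the parent.

3. Derive the timing. The source comes after the column, so anything made there must appear while its starting material is eluting. Either conversion would give two traces with a common apex and shape.

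4. Apply that condition. These apexes lie 1.6 minutes apart, or about eight peak widths. At 15.2 minutes, the mono-rhamnolipid has not reached the source and cannot supply the heavier ion. By 16.8 minutes, the di-rhamnolipid has passed and cannot supply the lighter one. Neither peak is a source product of the other.

5. Check the order. A second sugar increases polarity and normally shortens retention on C18, which agrees with these data. Dilution or cone voltage experiments are unnecessary for this decision.

6. Assign the chains as usual from each MS/MS spectrum. A terminal saturated C10 unit is lost as 170.131 Da, and a C12 unit as 198.162 Da. Obtain the remaining chain by difference from the total of 24 carbons.

7. List both compounds with their retention times. If the fragments support two C12 chains, name them Rha-C12-C12 and Rha-Rha-C12-C12, keeping the label "putative" until standards or NMR confirm them.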